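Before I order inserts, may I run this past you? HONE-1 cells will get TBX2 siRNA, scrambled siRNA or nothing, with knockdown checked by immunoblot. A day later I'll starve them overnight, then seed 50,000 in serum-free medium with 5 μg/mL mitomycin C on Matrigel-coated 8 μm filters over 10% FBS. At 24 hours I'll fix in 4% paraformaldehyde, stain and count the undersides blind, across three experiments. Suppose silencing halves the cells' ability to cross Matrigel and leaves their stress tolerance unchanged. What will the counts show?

Cells reach the underside by getting through the Matrigel and squeezing through the pores towards the serum, so the count reflects how many are alive, how well they cross and whether they divide. Mitomycin C largely removes division, which is useful because TBX2 knockdown could also slow growth.

I do wonder about a full day in mitomycin without serum, just after starvation, since that may cost you some cells. But it would only distort the comparison if the silenced cells suffered more, and you're supposing that their tolerance is unchanged. With 50,000 seeded in each arm, a shared loss lowers all the counts in proportion. The timing works too, as the assay falls roughly two to three days after transfection, when siRNA knockdown is usually strong.

So you should count about half as many cells under the TBX2 siRNA filters as under the scrambled ones, with scrambled and untreated close together and some scatter across the three experiments. Go ahead and order the inserts.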